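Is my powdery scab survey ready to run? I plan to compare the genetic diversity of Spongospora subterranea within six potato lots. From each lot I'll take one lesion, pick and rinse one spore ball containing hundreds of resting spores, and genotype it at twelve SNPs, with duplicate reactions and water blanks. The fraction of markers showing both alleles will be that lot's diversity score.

Best answer: Your hundreds of spores all developed as one body. Whenever the members of a sample arise together like that, they may be copies of a few founders, and so reveal little about the population around them.

Each lot is represented by one ball, so I suspect that your scores will be too low, and that a varied lot could be called uniform. Duplicate reactions would simply repeat the error. I can't tell you how mixed a Spongospora ball really is, so test that first. Genotype several balls separately, alongside a pool from many lesions in the same lot. If the suspicion is right, the pool should show both alleles at markers where individual balls show one. In that case, score the lots from pools.

My reason for caution is its relative, the clubroot organism. In fresh canola galls, all the spores from one intact, washed cell usually yield a nearly pure isolate, even from a highly mixed parent. One genotype probably dominates each cell, although growth in seedlings may also remove variety. Such units are poor surveys but good sources of isolates, establishing far more reliably than lone spores. If you want lines for resistance testing, try raising several from separate balls, sequence them and their parent to at least 40×, and use only those with about 1% mixed SNPs or less.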